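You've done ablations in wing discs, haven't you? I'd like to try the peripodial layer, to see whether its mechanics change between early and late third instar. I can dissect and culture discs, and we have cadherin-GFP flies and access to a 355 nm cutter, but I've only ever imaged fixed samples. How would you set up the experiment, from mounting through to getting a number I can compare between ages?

I haven't done any myself, but I'd cut single junctions and compare initial recoil speed. Use short egg collections and take larvae at about 80 and 115 hours after laying at 25°C.

Dissect in Schneider's or Grace's medium with 5% serum. Mount the disc with its peripodial side towards the objective on a poly-lysine-coated glass-bottomed dish, or under a coverslip with spacers, since squashing changes tension. Cut within 30 minutes.

With a 60x or similar objective that transmits 355 nm, find the large peripodial cells over the pouch. On spare discs of each age, establish the lowest dose that cuts without bubbles. The main trap is hitting the columnar layer just beneath, so check it with a z-stack afterwards. Record five seconds before and 30 seconds after cutting, at about five frames per second.

Track both vertices in Fiji and fit their separation over the first second or so to get microns per second. Aim for 15 to 20 discs per age over three days, with one cut each. Interleave the ages, match position and orientation, and record junction length.

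Recoil reflects tension divided by drag, so also fit an exponential and compare relaxation times before attributing a difference to tension. If single junctions barely move, or you want tissue-level stress, use a 20 to 30 micron line cut instead.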